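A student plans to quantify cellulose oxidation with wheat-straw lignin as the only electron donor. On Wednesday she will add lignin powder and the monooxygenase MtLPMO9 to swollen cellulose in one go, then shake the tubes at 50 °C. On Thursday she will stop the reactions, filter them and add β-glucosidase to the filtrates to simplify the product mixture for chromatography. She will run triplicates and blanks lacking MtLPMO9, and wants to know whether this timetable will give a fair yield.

**1. Adding MtLPMO9 together with the lignin is the key step. What does it avoid?**

It avoids the drop in oxidized sugar that comes when wheat-straw lignin, acting as sole donor, sits with swollen cellulose for a day at 50 °C before MtLPMO9 is added. Experience of that drop differs among labs, so anyone planning such a delay should compare it with simultaneous addition.

**2. Her lignin and cellulose also share a warm day before Thursday's enzyme goes in. Is that the same situation?**

No. The monooxygenase is present from the first minute, so that day is the reaction itself. The β-glucosidase only processes sugars that have already been released. Whether an advance hold alters the lignin or makes the cellulose harder to reach, her timetable gives neither a head start.

**3. What should she do?**

She has no advance hold to test and needs no extra tubes. She should follow her timetable, subtract the blanks, and report the mean and spread of the triplicates as the yield under her conditions.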